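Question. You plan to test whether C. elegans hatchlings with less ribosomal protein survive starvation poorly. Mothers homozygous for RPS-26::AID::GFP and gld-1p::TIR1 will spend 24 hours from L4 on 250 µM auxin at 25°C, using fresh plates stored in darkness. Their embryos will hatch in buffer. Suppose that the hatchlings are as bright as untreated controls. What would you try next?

Model answer. Spoiled auxin is the obvious suspect, but it is unlikely in fresh plates kept dark.

More telling is that protein is destroyed at one stage and wanted low at a later one. In such designs, a loss need not persist, and extra inducer cannot be counted on to make it persist. Here TIR1 is expressed mainly in the mother's distal germline, well upstream of the hatchling. With gld-1p, hatchling RPS-26 stays unchanged even at 1 mM auxin. Synthesis in late oogenesis might replace it, but the reason is unresolved. A survival assay would compare two undepleted groups and could wrongly dismiss ribosome supply.

I would change the driver before the dose. Make sun-1p::TIR1, which acts in the germline and early embryo, homozygous with the tag, and retain 250 µM for 24 hours from L4. Expect only about 12% less protein, enough to slow fed larvae until levels recover during L1. Confirm a 10-15% fall in fluorescence per body area at hatching, then start the starvation assay.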